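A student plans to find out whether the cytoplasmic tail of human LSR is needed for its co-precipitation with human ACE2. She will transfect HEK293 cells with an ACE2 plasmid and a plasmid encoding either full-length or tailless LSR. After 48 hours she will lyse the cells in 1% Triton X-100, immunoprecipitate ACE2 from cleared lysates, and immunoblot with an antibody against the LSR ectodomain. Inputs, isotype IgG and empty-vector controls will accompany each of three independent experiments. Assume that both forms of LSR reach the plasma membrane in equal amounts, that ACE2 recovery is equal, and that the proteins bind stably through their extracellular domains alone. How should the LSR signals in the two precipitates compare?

Overexpression can drive associations that would be rare at natural levels, so it is fair to wonder whether this one is forced. Here, though, stable binding through the extracellular domains is given, and both forms are tested in the same setting. That concern limits what she can claim about intestinal cells, but it does not change this comparison.

Equal surface amounts also need not mean equal amounts in the cleared lysate. The tail could anchor full-length LSR in Triton-insoluble junctional material, favouring recovery of the tailless form. A large share would have to pellet to matter, which is unlikely for overexpressed protein in HEK293 cells with their poorly developed tight junctions. Her inputs, with one look at the pellets, would reveal it.

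Finally, the antibody sees the same ectodomain in both forms, but their sizes differ. The tailless form, at roughly 25 to 35 kDa, may transfer differently or run near the antibody light chain. Comparing each band with its own input largely cancels transfer differences, and the IgG and empty-vector lanes will expose antibody bands.

She should see about equal LSR signals in the two ACE2 precipitates, with the tailless band running lower and little or no LSR in the IgG controls. Recovery relative to input and precipitated ACE2 should also be similar. The correct reading is that the cytoplasmic tail is not needed for co-precipitation with ACE2 under these conditions.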